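Anyone testing protein binding to lipids spotted on a membrane would assume that blocking first is harmless. I read that it can erase real binding, possibly because bulky blocker settles over the small lipid heads before the test protein arrives.

Something similar affects blots of the lipid carrier ApoE. One antibody responds weakly to molecules bearing sialic acid, perhaps because these sugars hide its site, and removing them raises the signal. In both cases the target was there all along.

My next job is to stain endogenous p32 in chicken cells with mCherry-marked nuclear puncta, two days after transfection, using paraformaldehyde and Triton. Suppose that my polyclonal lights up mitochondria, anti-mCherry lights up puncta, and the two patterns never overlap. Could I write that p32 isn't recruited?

I too would be trusting a blank where something might stand between probe and target. Punctum material could be my blocker or sugar, and I'd deny real recruitment. Unlike those researchers, though, I have no known step to reorder or coating to remove.

So I couldn't write that. A p32 antibody can miss puncta while finding even cytoplasmic clumps, and anti-mCherry only tells me that antibodies get inside.

I'll include cells coexpressing the marker and GFP-p32, trimmed of roughly 75 N-terminal residues so that it avoids mitochondria. They'll get the same polyclonal, read in far-red. If it stains diffuse fusion but skips green puncta, I'll write "undetermined". Only if it tracks GFP within the marked puncta will I write "no detectable enrichment".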